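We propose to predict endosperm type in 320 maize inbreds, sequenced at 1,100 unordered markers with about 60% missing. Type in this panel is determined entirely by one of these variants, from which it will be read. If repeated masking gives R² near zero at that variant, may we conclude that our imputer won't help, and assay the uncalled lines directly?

Dismissing an imputer on recovery alone gave me pause. When a prediction sums over many markers, poorly recovered calls can still improve it, probably because their scraps of relationship information mount up. For yield at this level of missingness, I would ask for cross-validated trait prediction before accepting such a conclusion.

That rescue requires many markers to contribute to the final prediction, and here only one does. The imputer has already had the chance to use the others in estimating it. Since this variant fixes endosperm type, recovering the call and predicting the trait are the same task, and the masking test measures precisely what you need.

Your conclusion would stand. If recovery at that variant is near zero, set the imputed values aside and assay the uncalled lines as proposed.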